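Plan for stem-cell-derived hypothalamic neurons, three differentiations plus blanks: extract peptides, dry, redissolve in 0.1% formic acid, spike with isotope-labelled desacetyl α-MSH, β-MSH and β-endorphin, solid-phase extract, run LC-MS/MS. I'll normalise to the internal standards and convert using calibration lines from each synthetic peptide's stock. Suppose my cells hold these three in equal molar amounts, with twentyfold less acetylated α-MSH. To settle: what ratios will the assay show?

I'll start with the tube, because the peptides are dried and redissolved before the labelled standards arrive, so losses up to then go uncorrected. β-Endorphin is the longest and probably the stickiest, and aqueous formic acid may not recover all of it from the wall. However, a cell extract supplies plenty of other material to compete for that surface. Air exposure during drying can also oxidise methionine, but all four peptides contain one, so much of that loss should be shared. A twofold distortion would require one peptide's recovery to be half another's, and I'd expect a smaller difference.

After spiking, each of the three main peptides has a labelled twin to track it through the sorbent, vial and ion source. Acetylated α-MSH has to borrow a standard, presumably the desacetyl one, but it is a close relative, and its own calibration line accounts for its different response. Dilute formic acid won't remove its N-acetyl group or acetylate the desacetyl form.

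Then I come to the calibration stocks, whose errors the internal standards can't correct. If half the β-endorphin stock had degraded, the samples would read twofold high. But a purified peptide stored frozen in the ordinary way is unlikely to lose that much, and nothing here suggests mishandling. A 10% loss would inflate the reading by only 11%. Counterions and water also make weighed peptide less concentrated than it seems, but these peptides should carry broadly similar proportions, so that largely cancels in the ratios.

I expect the assay to show desacetyl α-MSH, β-MSH, β-endorphin and acetylated α-MSH at approximately 1:1:1:0.05, or 20:20:20:1, provided the acetylated form is above its quantification limit. Those are molar ratios, so any calibration in mass units needs converting first.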